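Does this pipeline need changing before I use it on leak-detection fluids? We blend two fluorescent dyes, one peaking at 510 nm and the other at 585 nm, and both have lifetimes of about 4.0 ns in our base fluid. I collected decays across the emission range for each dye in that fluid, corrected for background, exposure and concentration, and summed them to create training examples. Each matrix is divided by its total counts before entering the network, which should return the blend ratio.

**Best answer:** Your scaling is appropriate. Dividing by a single total causes trouble when spectra are almost interchangeable and lifetimes are what really separate the dyes. In that situation, a network may fit fragile spectral details of the summed references and misread real samples. People then remove faint channels and set each remaining decay to unit height, forcing it to use timing.

Your dyes both decay in about 4.0 ns, so timing has practically nothing to offer. If you equalized the channels, every blend would turn into nearly the same stack of curves. What distinguishes your dyes is color, and a 75 nm separation is large compared with the slight spectral changes expected in a dilute blend.

Keep dividing each matrix by its total. That removes overall intensity while preserving the balance between the two bands. Cover the full range of ratios in training, combine different replicates, and preprocess the measured fluids in the same way. Then run a few blends of known ratio to establish the error you should report.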